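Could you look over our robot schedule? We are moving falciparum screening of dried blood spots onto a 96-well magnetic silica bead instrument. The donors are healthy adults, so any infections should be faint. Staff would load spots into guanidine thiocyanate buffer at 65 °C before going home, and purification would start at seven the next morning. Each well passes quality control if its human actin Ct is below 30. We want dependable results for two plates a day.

Cut the heated step to one hour, with binding, washing and elution following immediately. Spots that arrive late should wait dry. Overnight heating in this buffer can wipe out a faint Plasmodium signal while strengthening actin, so your rule would pass false negatives.

Put a blank and a spot at about 2,000 parasites/mL on each plate, and reject the negatives whenever that positive fails. The evidence is narrow, so check your robot with at least three weak spots per condition, amplified in duplicate, and select settings by parasite Ct alone.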